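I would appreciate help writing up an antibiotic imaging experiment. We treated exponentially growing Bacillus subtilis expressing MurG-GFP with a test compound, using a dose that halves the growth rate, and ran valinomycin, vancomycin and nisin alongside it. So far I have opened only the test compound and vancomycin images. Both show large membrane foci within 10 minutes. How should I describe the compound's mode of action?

Calling it a wall inhibitor now could mislabel a depolarizer. Valinomycin also produces large MurG foci, apparently because depolarization gathers fluid membrane domains with MurG still attached. Open all the controls and score small foci and cytosolic fluorescence separately from the large foci. Small foci should persist with valinomycin and disappear with vancomycin, while nisin also releases MurG into the cytosol. Report the closest match as a qualitative resemblance. Before naming a mechanism, test depolarization with DiSC3(5) and GFP-MinD, and check whether unclustered, membrane-bound GFP-MreB moves over 30 seconds.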